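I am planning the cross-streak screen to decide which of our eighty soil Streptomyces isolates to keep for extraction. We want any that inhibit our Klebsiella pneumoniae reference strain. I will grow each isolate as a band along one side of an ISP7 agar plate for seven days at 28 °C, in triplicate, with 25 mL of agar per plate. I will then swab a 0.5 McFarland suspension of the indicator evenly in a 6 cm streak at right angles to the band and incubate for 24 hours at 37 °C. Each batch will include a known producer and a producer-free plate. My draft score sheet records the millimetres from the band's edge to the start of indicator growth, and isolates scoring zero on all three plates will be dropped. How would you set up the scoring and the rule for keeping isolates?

The two possible mistakes have unequal costs for you. A false positive wastes one extraction, while a false negative loses the isolate. Seven days of Streptomyces growth can deplete nutrients or shift the pH near the band, which your producer-free plate won't reproduce, but testing the extracts will sort that out. Fixed agar volume, a standard inoculum and the known producer take care of most batch variation. So I would look hardest at what can earn a zero.

Your measurement assumes that inhibition leaves a clean gap beginning at the band. What happens if a compound is present at a concentration that only slows Klebsiella? After 24 hours, the streak could be thin for two centimetres and still reach the band. A few resistant colonies at the edge of an otherwise clear stretch could also count as the start of growth. So could a fringe surviving beside the band, where local conditions differ, with a clear stretch farther out.

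Each of those plates would be recorded exactly like one with full growth throughout. Triplicates would not reliably rescue the isolate, because the same pattern can recur on all three, and a strong known producer would give its clean gap without warning you. I can't say how many of your eighty will behave this way, but partial inhibition is plausible enough to matter when you want any activity. Fortunately, an evenly swabbed streak makes changes in density readable, and the producer-free plate shows what full growth looks like at each position.

I would keep the plating as it is and change the sheet. Read the whole 6 cm against that batch's producer-free streak, recording where growth is absent, reduced or normal, and enter a completely clear streak as at least 60 mm. Keep any isolate with a definite clear or thinned stretch on any plate, ranking them by reproducibility and length. Drop an isolate only when all three streaks look normal from end to end in a batch whose controls worked.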